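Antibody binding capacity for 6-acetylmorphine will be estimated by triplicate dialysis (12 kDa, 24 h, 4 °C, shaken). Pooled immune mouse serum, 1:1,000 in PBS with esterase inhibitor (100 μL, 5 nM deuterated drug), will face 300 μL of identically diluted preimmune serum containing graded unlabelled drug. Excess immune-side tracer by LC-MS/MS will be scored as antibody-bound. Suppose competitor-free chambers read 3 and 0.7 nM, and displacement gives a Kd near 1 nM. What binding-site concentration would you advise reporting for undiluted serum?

At equilibrium, the preimmune chamber gives the free tracer concentration, 0.7 nM, so bound tracer on the immune side is 3 − 0.7 = 2.3 nM. Recovery is consistent with this: 300 fmol plus 210 fmol accounts for the 500 fmol loaded, leaving no sign of appreciable hydrolysis or adsorption.

Binding to albumin or other serum proteins would matter if it held a substantial share of the tracer. At 1:1,000, however, albumin is only about 0.5 μM, and even assuming a Kd of 100 μM, it would bind roughly 0.5% of the drug. Both chambers also contain equally diluted serum, so that small contribution cancels in the subtraction. The excess can reasonably be assigned to antibody.

The 2.3 nM represents occupied sites only. With a Kd near 1 nM, fractional occupancy is 0.7/(1 + 0.7), or about 0.41. Total sites in the diluted serum are therefore 2.3/0.41, or about 5.6 nM, and correcting for dilution gives 5.6 μM. The precision depends mainly on the Kd, with values of 0.7 to 1.3 nM giving roughly 4.6 to 6.6 μM.

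I would report approximately 5.6 μM binding sites in the undiluted pooled serum, equivalent to about 2.8 μM bivalent IgG, or roughly 0.4 mg/mL.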